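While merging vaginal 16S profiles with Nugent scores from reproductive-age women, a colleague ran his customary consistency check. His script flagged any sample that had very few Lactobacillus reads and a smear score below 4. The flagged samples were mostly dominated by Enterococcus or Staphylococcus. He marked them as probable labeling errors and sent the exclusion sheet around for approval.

Keep those samples. A score of 0–3 is the most common result when Enterococcus or Staphylococcus dominates. The script assumes that scarce Lactobacillus reads earn four points, but a read fraction does not tell you how many rods a microscopist sees.

Rebuild the check around paired results for each community subtype, starting with 0–3 as the expectation for these two. They are rare and the explanation is untested, so verify against your own blinded scores. Reread doubtful slides, tallying rods and cocci separately, before alleging a mix-up.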